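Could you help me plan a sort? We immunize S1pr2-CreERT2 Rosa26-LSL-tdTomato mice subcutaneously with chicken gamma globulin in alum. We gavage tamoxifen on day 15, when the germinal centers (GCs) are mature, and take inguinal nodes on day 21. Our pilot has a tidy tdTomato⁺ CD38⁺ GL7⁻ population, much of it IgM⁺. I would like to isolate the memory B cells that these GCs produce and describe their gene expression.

The most important change is to add a record of cell division. Your driver also labels activated B cells that become memory without a GC stage. They keep appearing throughout the response, so even with day 15 tamoxifen they could be half your population, and their gene expression is substantially different.

1. Breed mice with S1pr2-CreERT2, Rosa26-LSL-ZsGreen, Vav-tTA, and Col1a1-tetO-H2B-mCherry. You must replace tdTomato because its spectrum overlaps with mCherry.
2. On day 12, give 2 mg doxycycline intraperitoneally, followed by six days of drinking water containing 1 g/L doxycycline and 5% sucrose. This shuts off mCherry production, so the signal halves whenever a cell divides.
3. Keep your day 15 gavage and day 21 harvest.
4. Stain with B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786, and IgM-PerCP-eFluor 710. Reserve the near-infrared channel for viability dye and a CD4, CD8, NK1.1, and F4/80 dump.
5. Select live, dump-negative singlets that are B220⁺ CD38⁺ GL7⁻ ZsGreen⁺.
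6. Draw the mCherry cutoff for each mouse between its follicular cells and its CD38⁻ GL7⁺ CD95⁺ GC cells. Low signal represents four or more divisions.
7. Collect low cells as your target and high cells as the GC-independent comparison.

Please do not gate away your IgM⁺ cells, since half or more of true GC-derived memory can be unswitched. Skip antigen bait too, as GC-independent cells may bind it more often.

Groups have had mixed results, so run a pilot. Nearly all GC cells should be low, high memory should be almost wholly unswitched, and low memory should show more mutations, CD80, and PD-L2. Call your sample "predominantly GC-derived," because some cells divide extensively outside GCs.

If the breeding is beyond reach, sort tdTomato⁺ IgM⁻ IgD⁻ memory cells and confine your claims to switched memory.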